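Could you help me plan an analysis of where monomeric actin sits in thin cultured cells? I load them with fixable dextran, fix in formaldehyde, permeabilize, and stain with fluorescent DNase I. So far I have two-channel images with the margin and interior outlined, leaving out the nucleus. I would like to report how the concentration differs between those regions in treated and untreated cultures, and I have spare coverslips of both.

Use those coverslips to find out how much staining survives when monomer is washed away. Dextran accounts for thickness, but DNase I also labels pointed ends and mitochondria, and your treatment could redistribute either.

For each condition, extract living sister cells for 3–5 minutes in 1% Triton X-100, 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, and 10 µM each of phalloidin and taxol, at matched osmolarity. Wash once and fix. Stain these alongside fixed-first cells with 5 µg/mL DNase I, image about a dozen of each identically, and subtract background. Repeat across cultures.

In each region, calculate f = mean extracted DNase I signal/mean fixed-first DNase I signal. Leave dextran out of f, because extraction removes it.

Report f beside your enrichment, which is DNase I/dextran at the margin divided by that in the interior. A larger interior f, as seen in limited growth cone evidence, means you probably underestimate enrichment. A larger marginal f means the enrichment could be an artifact.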